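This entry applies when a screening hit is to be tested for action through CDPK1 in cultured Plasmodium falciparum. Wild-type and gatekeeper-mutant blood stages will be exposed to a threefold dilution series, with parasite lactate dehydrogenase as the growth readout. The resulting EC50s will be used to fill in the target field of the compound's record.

1. Assay both purified kinases on a separate substrate, and report activity per microgram of enzyme along with the hit's IC50. A resistant CDPK1 mutant can be only half as active, and neither normal growth nor autophosphorylation excludes this.
2. Plate two independent mutant clones with wild type. A shift in only one points to a clonal difference.
3. Put an unrelated antimalarial in every run. If its EC50 moves too, the sensitivity change may be general.
4. Measure CDPK1 inhibition in treated parasites, because growth alone does not show whether the kinase was hit.
5. Never enter "off-target" solely because resistance is absent. Parasites carrying the resistant, weakened enzyme show unchanged or slightly greater sensitivity, and the lost activity confounds the comparison. In that situation, test the hit against suspected backups such as PKG.
6. Enter "CDPK1" for strong, specific resistance in both clones. Enter "other target likely" if the controls agree and growth stops while the mutant kinase is still working. Otherwise, enter "unassigned" and keep CDPK1 among the candidates.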